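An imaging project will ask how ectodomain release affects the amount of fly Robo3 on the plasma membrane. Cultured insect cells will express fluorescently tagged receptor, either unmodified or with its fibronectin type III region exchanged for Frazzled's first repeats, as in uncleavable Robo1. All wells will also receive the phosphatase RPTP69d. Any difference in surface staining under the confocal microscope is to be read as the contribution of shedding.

Use the chimera only as a non-binding control, and validate another mutant for the shedding question.

**Why would the planned images mislead?**

The exchange leaves Robo3's cleavage pattern in culture unaltered, but abolishes detectable RPTP69d binding and the surface increase that RPTP69d produces. Failure to bind is a likelier cause of the flat response than a separate trafficking fault. Neither would make the staining difference a measure of shedding.

**How is a candidate validated?**

Compare it with wild type, adding wells without RPTP69d. Stain the ectodomain without detergent and divide by total tag fluorescence. Require that RPTP69d still raises this ratio, that the proteins still co-immunoprecipitate, and that blots of medium and lysates show less ectodomain released.

**Why do the chimera's fragments persist, and what should be built next?**

The cut could sit beyond the exchanged region, the protease could accept Frazzled's repeats, or fragments made internally or after lysis could conceal altered shedding. Locate the cut against truncation standards, try small edits there, and validate them before collecting the main images.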